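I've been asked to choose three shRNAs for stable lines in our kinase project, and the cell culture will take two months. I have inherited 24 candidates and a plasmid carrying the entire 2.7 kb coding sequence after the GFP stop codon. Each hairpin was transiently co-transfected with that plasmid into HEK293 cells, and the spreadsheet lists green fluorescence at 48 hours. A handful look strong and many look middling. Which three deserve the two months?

The natural move is to sort the spreadsheet and take the top three, since every hairpin faced the same reporter. But an insert this long can understate knockdown, and sites farther from GFP tend to leave more fluorescence. I could be choosing partly on position. My middling group may hide good hairpins, so I won't discard any yet.

What I need most is to measure each candidate against a short piece of the target.

1. I'll map all 24 sites and divide the native sequence into fragments of about 400–650 bp, skipping stretches without sites.
2. I'll set boundaries that keep sites near GFP, leave a few dozen flanking bases, and let neighbouring fragments share a site where possible.
3. I'll clone each fragment separately into the same backbone, in the sense orientation, directly after the GFP stop codon.
4. I'll co-transfect each hairpin with its matching reporter and an untargeted red reporter. Baseline brightness can vary, so every fragment gets its own empty-vector and non-targeting controls.
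5. At 48 hours, I'll run flow cytometry and multiply the percentage of positive cells by their geometric mean fluorescence, giving a green index G and a red index R.
6. I'll calculate percentage knockdown as 100 × [1 − (G/G₀)/(R/R₀)], taking G₀ and R₀ from that fragment's empty-vector control.
7. I'll shortlist hairpins above about 75% with R/R₀ near one, since hairpins can shift fluorescence nonspecifically.

Then I'll plot knockdown against distance from the junction. If distant sites still lag, or overlapping fragments disagree, I'll retest those sites closer to GFP. Gaps smaller than the disagreement between fragments count as ties.

Could I just adjust the old numbers for distance? No, the trend is too scattered. The evidence for this size range is also limited, and fragments may fold differently, so I'll confirm my finalists against the native kinase transcript before starting any lines.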